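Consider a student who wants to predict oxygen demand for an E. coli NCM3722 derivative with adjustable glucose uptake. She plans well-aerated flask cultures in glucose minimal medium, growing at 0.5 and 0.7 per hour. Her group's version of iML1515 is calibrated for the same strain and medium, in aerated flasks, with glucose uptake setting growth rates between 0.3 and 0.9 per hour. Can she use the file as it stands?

She can. Fitted ATP maintenance needs another look when a model leaves the conditions of its calibration. Removing oxygen is one example: in this strain background, a total that rises to roughly 70 mmol/gDW/h in air gives way to a nearly constant value of about 20. That contrast varies among laboratories, so a modeller moving to fermentation checks predicted against measured glucose uptake, and refits slope and intercept if they disagree. Slowing aerobic growth with chloramphenicol also calls for care, because inferred ATP production then stays high, whereas it falls under carbon limitation.

The student is making no such move. Her strain, medium, model, aeration and type of limitation are those of the calibration, and both growth rates lie inside its range. Whatever the maintenance term represents physically, it was fitted to describe exactly these cultures.

She should keep the existing slope and intercept, fix growth at 0.5 and then 0.7 per hour, minimise glucose uptake, and read the oxygen uptake from each solution.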